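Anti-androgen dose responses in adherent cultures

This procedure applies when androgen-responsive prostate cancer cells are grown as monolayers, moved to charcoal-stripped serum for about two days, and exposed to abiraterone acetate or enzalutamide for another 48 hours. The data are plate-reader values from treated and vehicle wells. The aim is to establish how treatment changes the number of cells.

The customary approach treats alamarBlue fluorescence as a cell count. These drugs can increase dye reduction per cell, however, so expect a dose-dependent rise even while DNA and ATP stay flat or dip.

1. Make DNA or direct counting the primary endpoint, because neither depends on reducing activity.
2. Titrate density and incubation, beginning at 3% reagent for two hours, to avoid saturation.
3. Run vehicle in complete and stripped serum. Compare drugs with the latter, because stripping itself lowers the readouts.
4. Include cell-free drug and dye to detect chemical interference. A clean result does not exclude the cellular effect.
5. Collect fluorescence, DNA, ATP and morphology at each dose, since the bias varies with concentration.
6. Subtract blanks, normalise to vehicle, and calculate R = relative fluorescence / relative DNA. The overstatement is 100 × (R − 1) percent.
7. Report a reproducible R above one as greater reducing activity per unit DNA. Growth requires higher DNA or counts, and death requires its own assay.
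8. Pilot each drug, line and format, because supporting evidence is limited to one laboratory.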